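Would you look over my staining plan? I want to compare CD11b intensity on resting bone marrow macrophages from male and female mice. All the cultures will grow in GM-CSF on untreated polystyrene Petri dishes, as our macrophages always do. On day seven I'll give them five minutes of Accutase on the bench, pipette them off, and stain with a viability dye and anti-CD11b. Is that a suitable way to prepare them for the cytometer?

Yes, it is. Accutase shifts CD11b when GM-CSF macrophages cling to tissue-culture-treated dishes and are given a warmer, longer digestion to release them. Yours will be on untreated dishes, where 5 minutes at room temperature leaves CD11b undisturbed, so there is no reason to change your harvest.

Keep both groups on the same plastic, since dish type affects subset frequencies and resting gene expression. Time the 5 minutes equally, collect the cells, and stain them together. Then compare CD11b intensity within matched live-cell gates, just as you planned.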